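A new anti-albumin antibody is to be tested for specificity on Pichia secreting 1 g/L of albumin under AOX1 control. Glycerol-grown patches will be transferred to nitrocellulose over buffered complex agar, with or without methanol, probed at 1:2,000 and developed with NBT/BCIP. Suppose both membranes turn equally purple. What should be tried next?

This test equates switching off a source with removing it. Switches are seldom perfect, and favourable conditions can bring a remnant up to full signal. Thus an enzyme missing one tether for its iron-sulfur cluster can look nearly normal after chemical rebuilding, probably because the ingredients are in excess.

Here, leaving glycerol probably permits some expression, which collects on the membrane and saturates the stain. The antibody might be rejected for correctly detecting albumin.

Omitting methanol is an unreliable negative: on limited evidence, strong secretors can stain as deeply at zero as at 1%, with grading around 0.05–0.2% confined to weak secretion. Repeat with an empty-vector strain alongside, washing off the cells and developing equally. Pursue nonspecific binding or endogenous phosphatase only if that strain also stains.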